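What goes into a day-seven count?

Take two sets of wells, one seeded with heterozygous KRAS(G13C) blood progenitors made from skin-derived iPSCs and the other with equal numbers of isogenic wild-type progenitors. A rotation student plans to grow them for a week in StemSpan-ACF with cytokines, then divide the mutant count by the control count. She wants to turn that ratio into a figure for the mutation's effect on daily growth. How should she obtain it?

Begin with how cells accumulate. If b and d are the average division and death rates per cell over t days, then

N = N₀ × exp[(b − d)t].

Equal seeding cancels N₀, so the mutant-to-wild-type ratio R gives the daily growth difference:

s = ln(R)/t = (b − d) for mutant − (b − d) for wild type.

Treating s as a property of the mutation assumes that it is the same in every medium. In these progenitors, even its sign changes. With SCF plus FLT3L, mutants cycle more and die less, making s positive. With IL-3 present, they yield fewer cells than wild type, making s negative. The design follows from this.

1. Start from comparable material. Sort Lin−CD34+CD43+ cells at day 14 of differentiation, and set N₀ at 4,000 per well in 48-well plates.

2. Vary IL-3 alone, which is the essential step. Use SCF and FLT3L at 50 ng/ml each, with and without IL-3 at 10 ng/ml. Add a third medium containing all three plus 50 ng/ml TPO to represent the standard cocktail.

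3. Obtain N on day seven by viable-cell flow cytometry with counting beads, and calculate s = ln(R)/7 within each medium. Averaging across media would let positive and negative values cancel.

4. Examine division and death separately, because a count reveals only their difference. Use EdU with a DNA stain for cycling, and sub-G0/G1 fraction and Annexin V/7-AAD for death. BCL-xL cannot stand in for d, since surviving mutants have more of it even in rich medium, where the population survives no better.

5. Repeat with at least three independent differentiations. Lean cultures have lower viability and scatter more, and laboratories do not all obtain the same result, so the signs need checking in her own pair.

She should expect s above zero without IL-3 and below zero with it, and present the three values she actually obtains, each as the effect in that medium.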